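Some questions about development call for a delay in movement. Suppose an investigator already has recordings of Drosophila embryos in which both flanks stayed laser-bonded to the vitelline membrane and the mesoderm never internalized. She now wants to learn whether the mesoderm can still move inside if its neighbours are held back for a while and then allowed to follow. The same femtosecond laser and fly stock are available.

The setting to change is the depth of focus. Repeating a treatment at the junction of epithelium and membrane would hold the flanks for the whole of invagination, leaving no recovery to observe. For a passing restraint, locate the tissue surface and move the focus 2–5 μm into the cells. The resulting bond, presumably a less complete fusion, withstands the first pull and then separates, allowing movement to return toward normal.

Keep the usual exposure of 40 ms and about 200 mW at the filled back aperture of a 1.1 NA water objective, using a 1,030 nm, 50 MHz source. Lay each row along the anterior–posterior direction, maintaining the offset as the surface curves.

Depth is not a calibrated timer, and its effect is known only from bench experience. Find each side's release on a kymograph, as the moment when treated cells resume travelling ventrally. Compare this with stage-matched untreated embryos, since lateral cells are naturally almost still during early furrowing. Interpret any internalization after release as the behaviour of freed tissue.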